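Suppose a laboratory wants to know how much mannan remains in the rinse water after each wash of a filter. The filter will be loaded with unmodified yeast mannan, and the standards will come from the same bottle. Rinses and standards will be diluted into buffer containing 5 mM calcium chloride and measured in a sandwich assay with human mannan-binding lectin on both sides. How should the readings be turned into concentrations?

Signal arises when a chain is both captured and detected, so below saturation it equals blank plus f(concentration), where f depends on the polymer and buffer. Equal signals imply equal concentrations when sample and standard share f.

Carboxylated mannan has a lower response than native, and 30 or 100 mM calcium partly closes the gap, so comparing those two requires a calcium series. Here everything is the same unmodified mannan, whose signal that increase leaves unchanged. Keep the 5 mM buffer, subtract the blank, interpolate on the standard curve and multiply by the dilution factor.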